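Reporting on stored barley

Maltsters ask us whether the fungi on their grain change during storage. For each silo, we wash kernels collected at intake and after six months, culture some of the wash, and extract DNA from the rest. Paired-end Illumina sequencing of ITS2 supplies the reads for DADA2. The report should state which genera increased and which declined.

A rushed report could call a silo stable while one fungus has overrun it. Some taxa lose base quality partway through their reads, which then fail filtering or merging, leaving the other fungi to fill the table.

1. Clear primers and read-through, and inspect each wash's quality in both directions, because drops can depend on composition.
2. Apply Trimmomatic's SLIDINGWINDOW:5:20 in paired-end mode to all washes, keeping complete pairs. This matters most, because removing each poor tail before filtering lets the affected taxa through.
3. Set filterAndTrim to truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, preserving variable lengths. Learn errors, denoise and merge.
4. Compare merged with raw counts to expose unusual losses.
5. Process a copy without window trimming to see what changed. Record counts, newly found genera and log2(trimmed proportion / untrimmed proportion) for each genus and wash.
6. Soften the trimming if long amplicons vanish, since mates need 12 overlapping bases.
7. Verify against the cultures and a mock of grain fungi, because evidence for these settings is limited and comes from other material.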